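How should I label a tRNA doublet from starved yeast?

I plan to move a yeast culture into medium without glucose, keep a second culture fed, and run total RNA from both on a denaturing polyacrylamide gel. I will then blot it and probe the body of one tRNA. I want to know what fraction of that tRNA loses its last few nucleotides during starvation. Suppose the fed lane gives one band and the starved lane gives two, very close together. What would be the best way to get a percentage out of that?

Best answer: Find out which band carries the 3′ CCA tail before you measure either one. It is tempting to call the lower band trimmed, but close tRNA bands need not follow length order. In starved, insect-stage Trypanosoma brucei, tailless tRNA-Thr runs above the intact form on 8% polyacrylamide with 7 M urea, although it is three nucleotides shorter. My bet is that losing the tail is itself what slows it. Your yeast tRNA could run either way, and swapping the labels would turn a true fraction f into 1 − f.

Here is what I would try first.

1. Deacylate both RNA samples with mild alkali. This frees the ends for ligation, and an extra band that survives the treatment is not charged tRNA.
2. Split each sample. Ligate one portion to an adapter, using a splint that requires the complete CCA end, and leave the other unligated.
3. Run the portions side by side under your usual gel conditions, then blot and probe the tRNA body.
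4. See which band shifts on ligation. That one carries the tail, and the one left behind is your candidate for the trimmed form.
5. Probe for the leader and trailer to exclude a precursor.
6. If the pattern is ambiguous, check ligation efficiency, since a poor reaction leaves intact molecules behind too. Then excise the bands and sequence them separately.
7. With the bands assigned, measure them in the unligated lanes and calculate trimmed/(trimmed + intact). Leave out any tRNA halves.

A refed sample is useful for following the change, and counting sequencing reads with and without CCA can support your assignment. However, neither timing nor bulk reads can tell you what a particular band contains.

Run the ligation lanes on your first blot, and label the doublet by its ends even if that puts the shorter form on top.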